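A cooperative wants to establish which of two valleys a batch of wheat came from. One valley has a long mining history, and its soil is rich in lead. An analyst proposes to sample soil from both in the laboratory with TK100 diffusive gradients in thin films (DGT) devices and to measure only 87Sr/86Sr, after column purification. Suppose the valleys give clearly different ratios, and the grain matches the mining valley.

**When does using TK100 on lead-rich soil call for caution?**

It does so when its Pb reading is interpreted as resupply. In heavily contaminated soil, that reading is about three to ten times the one from Chelex resin. For that purpose you would begin with Chelex, and compare both against a known Pb solution before holding TK100 responsible for the difference.

**Does that difference weaken the match to the wheat?**

It does not, because the analyst measures only a ratio of Sr isotopes, and no Pb quantity enters it. Column-purified Sr from TK100 has the same ratio as Sr in plants and soil extracts, regardless of the Pb discrepancy. The sampler would not predict how much Sr the grain contains, but the cooperative has not asked that.

**Should the analyst confirm the result with Chelex?**

There is no need. Chelex reads roughly 5 to 30 times lower for Sr, so TK100 is already the appropriate resin. Accept the match and conclude that, of the two valleys, the wheat came from the mining one.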